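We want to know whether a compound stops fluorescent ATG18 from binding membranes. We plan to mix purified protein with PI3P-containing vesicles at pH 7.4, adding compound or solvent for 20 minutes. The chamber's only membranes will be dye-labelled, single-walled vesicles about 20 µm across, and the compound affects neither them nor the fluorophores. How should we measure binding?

Imaging is the natural choice, provided that the signal requires nothing besides the event you care about. Otherwise real positives vanish, as when a working enzyme is silent in an isotope exchange assay, probably because that test also needs the reaction to run backwards. In cells, autophagy proteins can lose their puncta yet remain membrane-bound, probably on structures too small to stand out, so pictures can suggest too early a block.

That error needs membranes that you can't make out. Yours are all large and independently labelled, and even uniformly spread protein will show as a rim without having to cluster.

Go ahead with ordinary confocal imaging. Choose vesicles in the lipid channel, focus at the equator, and measure ATG18 rim intensity above the surrounding solution at fixed settings. If rims are bright with solvent and fade with the compound, report reduced binding to these vesicles.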